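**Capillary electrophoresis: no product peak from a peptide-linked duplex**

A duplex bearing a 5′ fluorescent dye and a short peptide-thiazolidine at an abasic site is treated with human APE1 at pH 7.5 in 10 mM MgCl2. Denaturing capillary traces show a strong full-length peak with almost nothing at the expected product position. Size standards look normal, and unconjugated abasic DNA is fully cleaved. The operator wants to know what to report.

**Likely cause:** The reaction contains too much magnesium. Whatever the detector, this buffer permits very little adduct cleavage, even at micromolar APE1.

**Remedy:** Drop MgCl2 to 0.1 mM, allowing for any EDTA, and use pH 6.8. Start with 20 nM enzyme, which is near saturation. Follow the adduct peak for 40 minutes against an enzyme-free control, and lengthen the incubation if needed.

**Confirmation:** Move the dye to the 3′ end and look for an adduct-bearing peak distinct from the abasic product, checking mobilities on your instrument. Withhold a verdict of resistance until extended incubations fail in both buffers.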